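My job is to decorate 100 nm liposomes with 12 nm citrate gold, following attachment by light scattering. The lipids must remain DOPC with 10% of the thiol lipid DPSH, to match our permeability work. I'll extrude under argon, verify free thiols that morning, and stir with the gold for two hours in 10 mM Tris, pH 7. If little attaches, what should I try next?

Most people would blame disulfides, but I'll have just verified the thiols. The weaker assumption is that two colloids will touch merely because they share a flask. When both carry the same charge in a dilute buffer, they turn each other away before any short-range chemistry can act.

Here DPSH's phosphate puts the vesicles near −35 mV, and citrate gold is negative as well. Poor attachment would look like a shortage of thiol, yet adding DPSH would add more negative charge.

The thiols need help making contact, so the vesicles must go positive first. With the lipids fixed, I'll do that temporarily, titrating liposomes at 9 mg/mL with 1 M HCl until the zeta potential changes sign, perhaps near pH 2. I'll add 200 µL to 440 µL of stirring colloid (about 1 mM gold atoms), in 50 µL portions every three minutes. I mustn't acidify the gold alone, which aggregates within minutes. After two hours' stirring, I'll dialyze overnight against cold Tris, which leaves the gold attached, and check the pH.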